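This method is for measuring or comparing phage host ranges when stocks can be grown on different bacterial strains. Testing a stock from just one propagation host can badly understate the range. In temperate Vibrio anguillarum phages, changing that host can widen the spot-test range severalfold, at the extreme from about a tenth of a panel to over two thirds, although some stocks stay narrow. Stocks can differ even when their genome sequences match, both are CsCl-purified, and their hosts have identical annotated restriction-modification systems and orphan methylases.

A difference that survives those checks probably reflects a non-genetic property that the host gives the particles. One possibility is DNA methylation that protects against restriction. Alternatively, a second phage or tail-like particle may co-purify with one stock and inhibit the extra strains.

Grow each plaque-purified phage on at least two hosts, even if their defence genes match, and record each stock's range separately with its host. Compare stocks at equal titre. One way is to spot 10 μL at one shared titre within 10^8–10^9 PFU/mL on triplicate lawns, each containing 0.3 mL of culture in 4 mL of 0.4% marine broth top agar, and score zones as clear, turbid or absent.

Concentrated spots can inhibit growth without phage replication, so also spot serial dilutions and lysates of each uninfected host. Report zones that never resolve into plaques as inhibition rather than infection. A zone that also appears with uninfected lysate cannot by itself be credited to the phage.

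When stocks differ, sequence both to look for mutations or contaminating phages, and retest after gradient purification to exclude soluble inhibitors. One option is a 1.3–1.6 g/mL CsCl gradient at 100,000 × g and 4 °C for 24 hours, with stocks then adjusted to 10^9 PFU/mL. Passage each stock through the other host to see whether the difference reverses.

The effect is known in mostly H20-like, closely related V. anguillarum phages and may depend on the host pair. It concerns inhibition in high-titre spots, counting turbid zones, which does not establish productive infection. For other hosts, other species or strictly lytic phages, include a second host anyway when that is cheap, and check one phage on two hosts before regrowing a large collection.

A single host is enough when you only need to describe the stock you will use, or when that phage's stocks already match across your candidate hosts. Otherwise, default to two hosts and report a range for each stock.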